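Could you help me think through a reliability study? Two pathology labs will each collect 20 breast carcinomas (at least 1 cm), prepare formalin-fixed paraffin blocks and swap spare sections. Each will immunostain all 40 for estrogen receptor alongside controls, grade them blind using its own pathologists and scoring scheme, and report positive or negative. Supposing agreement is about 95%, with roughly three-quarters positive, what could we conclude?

Let's follow the receptor from tumour to report. First it has to survive the wait before fixation, then formalin and embedding. Any antigen lost there is lost for both labs, because they share the block, so they could agree on a false negative. Would we expect much of that? With roughly three-quarters positive, we are at about the usual rate for breast carcinoma, which argues against widespread loss. It does mean that we are testing reproducibility from the block onwards.

Next we cut and ship sections. Antigen can fade on stored slides, and each lab gets a slightly different slice. But neighbouring sections of a centimetre-wide tumour usually look much alike, and fading should be small if we stain within a few weeks. Both effects would tend to create disagreement, so they would not explain away a good result.

Then we stain, score and reduce everything to positive or negative, leaving intensity and proportion behind. Could different protocols and scoring schemes change the call? They could for tumours near the cutoff, but estrogen receptor is mostly either absent or widely expressed, so we expect only a few such cases. That is a real reason for the test to travel well, although it leaves us with little information about weakly positive tumours.

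Now we reach the number. We have 38 of 40 in agreement, against about 62.5% expected by chance at this prevalence, giving a kappa of about 0.87. The 95% interval for agreement is roughly 83 to 99%. We can conclude that these two labs, each using its own staining and scoring, classify estrogen receptor status with high reproducibility in routine blocks of this kind. That conclusion covers the positive or negative call, without establishing matching quantitative scores or equivalent fixation.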